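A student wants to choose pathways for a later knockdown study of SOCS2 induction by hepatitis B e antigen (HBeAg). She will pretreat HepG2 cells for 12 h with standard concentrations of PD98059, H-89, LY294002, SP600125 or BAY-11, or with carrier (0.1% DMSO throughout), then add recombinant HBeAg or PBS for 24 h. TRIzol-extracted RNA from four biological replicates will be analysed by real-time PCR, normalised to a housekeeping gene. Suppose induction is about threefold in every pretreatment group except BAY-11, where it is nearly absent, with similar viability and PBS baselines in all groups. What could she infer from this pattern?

Her panel roughly covers MEK/ERK with PD98059, PKA with H-89, PI3K with LY294002, JNK with SP600125 and NF-κB activation with BAY-11. Each inhibitor has its own PBS comparison and DMSO is constant. With similar viability and baselines, the lost induction is unlikely to reflect dying cells or a shifted denominator.

The main thing I would weigh is BAY-11's selectivity. It reacts with cysteines and affects targets beyond IκBα phosphorylation, including ubiquitin-conjugating enzymes and tyrosine phosphatases. Since SOCS2 is a well-known STAT5 target, an effect outside NF-κB is possible. That would matter if she were claiming a proven mechanism, but she is choosing candidates, and the knockdown is exactly the test that separates these explanations.

The other concern is that some inhibitors might fade over 36 hours and hide a contribution. To conceal an essential pathway, a drug would have to be almost ineffective during the response, because partial inhibition should usually trim the induction. That is possible for an individual compound, so the negatives are not formal exclusions, but an intact threefold response gives her no reason to prioritise those pathways.

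She can reasonably infer that SOCS2 induction by HBeAg needs a BAY-11-sensitive step, with NF-κB the leading candidate, and that there is no evidence of a requirement for MEK/ERK, PKA, PI3K or JNK under these conditions. I would have her knock down RELA (p65) first, with IKKβ as a second target, confirm that NF-κB signalling is reduced, and check whether SOCS2 induction falls with it.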